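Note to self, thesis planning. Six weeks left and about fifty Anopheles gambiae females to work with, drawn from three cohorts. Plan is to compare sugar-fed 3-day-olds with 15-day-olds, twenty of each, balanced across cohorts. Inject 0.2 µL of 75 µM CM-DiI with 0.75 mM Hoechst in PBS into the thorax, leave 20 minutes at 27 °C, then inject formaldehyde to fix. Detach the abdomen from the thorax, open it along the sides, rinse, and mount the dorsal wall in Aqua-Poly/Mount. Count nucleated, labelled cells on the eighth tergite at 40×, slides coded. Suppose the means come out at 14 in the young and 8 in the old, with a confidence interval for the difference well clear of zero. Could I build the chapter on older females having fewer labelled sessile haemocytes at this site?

My count depends on dye reaching cells and on those cells surviving dissection, so I need to know whether age could change either enough to turn 14 into 8. CM-DiI labelling relies on haemolymph carrying the dye around a living mosquito, and the eighth tergite is far from the thoracic injection. An older heart may pump differently, but haemolymph circulates through so small an animal many times in twenty minutes, and the injection is large relative to its blood volume. I am also counting cells, so a modest loss of brightness should matter little. Hoechst in the surrounding nuclei will show on every slide whether the injection reached the site.

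Could the older females be a different sort of preparation? Blood feeding would bring swollen ovaries and haemocyte activation, but both groups are sugar-fed adults. At three days the young ones are past the immediate changes of emergence, and any remaining maturation is part of the age difference I am describing. Older cuticle and fat body may fluoresce more, but requiring a nucleus within a labelled cell guards against debris, and spurious cells in the old group would shrink this difference.

Fixing before dissection could trap a few circulating cells, but opening and rinsing the abdomen should remove loose ones, and resisting that rinse is a reasonable working definition of sessile. Detaching the abdomen at the thorax keeps that cut far from my counting area. The aqueous mountant avoids solvents that might extract a membrane dye. None of these steps gives me a reason to expect selective loss from old females.

That leaves the design and the wording. Balancing across cohorts stops a rearing batch from posing as age, coded slides protect the scoring, and forty females leaves about ten spare. The result would not establish fewer haemocytes in the whole animal, or distinguish death from relocation, but my claim requires neither.

So yes, with that result I would be confident building the chapter on 15-day-old females having fewer labelled sessile haemocytes on the eighth tergite than 3-day-olds, about 43% fewer. I will run it as planned.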